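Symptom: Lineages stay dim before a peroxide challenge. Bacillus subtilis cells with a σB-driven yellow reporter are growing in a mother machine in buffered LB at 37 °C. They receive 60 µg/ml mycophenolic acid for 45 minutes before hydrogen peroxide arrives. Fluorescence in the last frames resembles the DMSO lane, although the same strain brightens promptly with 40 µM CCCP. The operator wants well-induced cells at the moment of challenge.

Likely cause: The priming period is hours too short. CCCP gives a transient response that is half-maximal in about 20 minutes. Mycophenolic acid takes about 190 minutes to get halfway, then remains high.

Remedy: Image with mycophenolic acid alone for at least 10 hours. Deliver peroxide after (mean signal − baseline)/(maximum − baseline) settles above 0.9, allowing for tubing delay. Without that pilot, wait 6–8 hours after drug arrival, which is an extrapolated estimate. Average each lineage's last four to six pre-challenge frames, subtract its baseline, and confirm that the mean is flat.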